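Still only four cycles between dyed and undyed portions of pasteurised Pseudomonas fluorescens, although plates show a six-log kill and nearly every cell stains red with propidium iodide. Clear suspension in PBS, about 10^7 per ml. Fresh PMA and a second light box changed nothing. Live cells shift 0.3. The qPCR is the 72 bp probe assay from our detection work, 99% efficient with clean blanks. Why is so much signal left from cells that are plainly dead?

The 72 bp amplicon is the likeliest cause. PMA only silences a template when it modifies the stretch being amplified, and so short a target often escapes. Four cycles means about 6% still amplifies, which is quite plausible at that length. Your propidium iodide result shows the membranes are open, and you have already excluded the dye stock and lamp.

I would work through these in order:

1. Lengthen the target. Aim for 200 to 400 bp, keeping your probe and moving one or both primers outwards if the sequence allows. Allow about 60 seconds for extension and run a new standard curve. A little lost efficiency is a fair trade.

2. Improve dye access and dose. Cells can look red without their DNA being saturated. Compare 25, 50 and 100 µM PMA, with 10 to 15 minutes in the dark and 15 minutes of light, mixing partway and keeping the tubes cool. A second treatment or a commercial enhancer for Gram-negative bacteria can also help. Check that live cells still shift by less than a cycle.

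3. Remove DNA that escapes treatment. Material on the cap or tube wall can miss the dye and then be recovered during lysis. Transfer the suspension to a fresh tube after illumination, before pelleting and extracting.

The quickest test uses the extracts you already have. Run the dyed and undyed DNA from both live and killed cells with a longer assay. General 16S primers with SYBR Green will do for a pure culture, provided the blanks come up well after your samples. If the killed gap widens to around ten cycles while the live gap stays small, length was the problem. If it stays near four, move on to the other two.

Even optimised PMA usually suppresses only three to four logs, so don't expect the 20 cycles that would match your plates. Use the killed control to define your reporting floor, and rely on plating below it.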